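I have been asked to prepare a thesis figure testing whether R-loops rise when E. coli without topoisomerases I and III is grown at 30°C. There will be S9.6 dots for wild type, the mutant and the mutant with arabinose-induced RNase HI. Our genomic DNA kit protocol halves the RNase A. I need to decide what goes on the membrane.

A quick blot could have me calling RNA "R-loops." Double-stranded RNA can persist through this preparation and light up with S9.6, most of all in the unrescued mutant, so fading with arabinose wouldn't identify hybrids.

Every strain therefore gets RNase III. Following a suggested, if unoptimized, recipe, I'll digest two 300 ng portions in its buffer with 2 U each for 3 hours at 37°C, including 0.8 μg of RNase HI in one. After phenol/chloroform and ethanol precipitation, I'll spot equal amounts side by side. My figure will report only what the added RNase HI erases.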